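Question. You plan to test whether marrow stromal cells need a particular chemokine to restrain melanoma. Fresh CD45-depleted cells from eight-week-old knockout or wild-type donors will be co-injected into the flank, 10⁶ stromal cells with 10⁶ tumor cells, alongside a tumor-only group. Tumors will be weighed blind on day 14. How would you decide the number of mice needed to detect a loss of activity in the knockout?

Model answer. Sample size depends on the gap between the working treatment and no treatment, and this plan takes that gap from a single, untested dose. A substantial dose of live cells doesn't guarantee a substantial effect, because a response can shrink as the amount increases. When the reference treatment barely works, there is barely anything for a mutation to remove.

Here the reference is wild-type stroma at one cell per tumor cell. If it suppresses only slightly, the two genotypes will look alike even when the chemokine is essential. A calculation based on that small gap would demand a huge cohort, while an ordinary cohort could wrongly suggest that the gene is dispensable.

The dose must therefore be settled first. Suppression by fresh marrow stroma can be clear at 0.1 cells per tumor cell, weak at 1 and undetectable at 2. This is unexplained, and findings differ between laboratories, so it needs a local test. Hold the melanoma at 10⁶ cells and compare wild-type ratios of 0, 0.1, 1 and 2, using about twelve mice per group, with 0.1 as the primary comparison. Confirm the best ratio independently. Then use the difference and scatter at that ratio to calculate numbers for the knockout experiment, allowing for a partial loss of activity.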